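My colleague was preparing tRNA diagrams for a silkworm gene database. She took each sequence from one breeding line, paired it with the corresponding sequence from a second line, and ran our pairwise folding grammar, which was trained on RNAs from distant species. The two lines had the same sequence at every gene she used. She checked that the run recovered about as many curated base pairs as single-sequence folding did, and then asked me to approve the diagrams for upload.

Both lines supplied the same sequence, so even the loops look conserved. A grammar trained on distant relatives can apparently mistake that for evidence of pairing and add false pairs, which her sensitivity check cannot reveal. She should compare positive predictive value, meaning correct pairs divided by predicted pairs, against the single-sequence grammar trained on the same structures. It may be lower by as much as ten points or so, although evidence across models is lacking. Before uploading, she should refold each tRNA alone or with a homolog of about 55–80% identity.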